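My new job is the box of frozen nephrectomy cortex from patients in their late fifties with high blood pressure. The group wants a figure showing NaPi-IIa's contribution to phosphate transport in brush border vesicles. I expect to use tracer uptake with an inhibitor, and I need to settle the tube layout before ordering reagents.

Ordering only LC-1 would likely exaggerate that contribution. It also inhibits NaPi-IIb and IIc, and its block in this material runs some 20–40 percentage points above that of selective BAY-767.

So I need parallel tubes per patient: 100 µM BAY-767, 100 µM LC-1 and solvent alone, all at 1% DMSO. I'll subtract potassium-buffer uptake from sodium-buffer uptake and plot the percentage each drug removes. My legend will note that such human estimates haven't been cross-checked by another method. I'll label LC-1's bar "estimated SLC34 total" and BAY-767's "NaPi-IIa lower bound, if selective at 100 µM".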